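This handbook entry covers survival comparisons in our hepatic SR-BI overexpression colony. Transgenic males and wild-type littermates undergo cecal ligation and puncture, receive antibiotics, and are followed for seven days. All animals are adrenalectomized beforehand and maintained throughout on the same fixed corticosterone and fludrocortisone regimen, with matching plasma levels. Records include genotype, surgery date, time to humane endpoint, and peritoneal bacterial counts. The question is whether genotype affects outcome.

1. Confirm where the animals' steroids come from. In intact mice, excess liver SR-BI can deplete adrenal cholesterol and limit corticosterone output during sepsis, which calls for steroid and vehicle arms in each genotype. These mice have no adrenals and have matched replacement, so unequal adrenal reserve cannot separate the groups. Use the ordinary two-group comparison.

2. Balance genotypes across surgery days and blind the surgeon, because small differences in ligation and puncture change severity.

3. Apply identical fluids, analgesia, antibiotics, and endpoint criteria, because supportive care affects survival time.

4. Plot Kaplan-Meier curves and run a log-rank test stratified by surgery day, which allows for variation between sessions. Count humane endpoints as events and censor survivors on day seven.

5. Report the survival difference with its confidence interval, so that readers can judge its precision. Examine bacterial counts alongside it, since survival alone does not identify a mechanism.

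6. Describe any difference as a genotype effect under fixed hormone replacement, because that is the condition you tested.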